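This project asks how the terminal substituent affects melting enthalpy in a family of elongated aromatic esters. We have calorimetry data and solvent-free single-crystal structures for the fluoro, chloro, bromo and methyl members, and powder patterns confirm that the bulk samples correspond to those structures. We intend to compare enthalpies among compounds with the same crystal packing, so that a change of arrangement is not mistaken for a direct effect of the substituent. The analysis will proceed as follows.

Packing groups will be fixed before the enthalpies are examined, since one wrongly included ester could distort the trend. Membership will require both a 3-D construct containing every molecule and a complete overlay of an enlarged cluster. Chemical resemblance, including that of chloro to methyl, will not count as evidence.

1. We will compare every pair in XPac, using corresponding core atoms and default tolerances.
2. We will inspect each 3-D construct for skipped molecules. Alternate molecules can form a shared three-dimensional array while the other half of the crystal differs. Neither a low dissimilarity index, which describes matched molecules only, nor the lack of solvent excludes this.
3. We will run Mercury's Crystal Packing Similarity tool with molecular differences allowed and tolerances of 20% on distances and 20° on angles. We will use 30 molecules, or at least 20 if computing is limited. For elongated esters, the default 15 may lie within a double layer that stacks differently in the two crystals.
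4. Because these sizes are only a practical guide, we will view each overlay and enlarge any cluster confined to a double layer. Borderline mismatches will be inspected to judge the tolerances.
5. We will put the cells in a common setting and investigate doubled axes.
6. We will tabulate the atoms, tolerances, dissimilarity index and root-mean-square deviation, always with the number matched, since the deviation ignores unmatched molecules.
7. We will form a group only when every pair within it passes both tests. Partial matches will not be chained together, because an ester may share different layers with different partners.

Enthalpies will then be compared within groups. For pairs sharing only a layer or subset, we will describe how the rest differs and treat the enthalpy difference as reflecting substituent and packing together. If no pair qualifies, we will report that these data cannot separate the two effects.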